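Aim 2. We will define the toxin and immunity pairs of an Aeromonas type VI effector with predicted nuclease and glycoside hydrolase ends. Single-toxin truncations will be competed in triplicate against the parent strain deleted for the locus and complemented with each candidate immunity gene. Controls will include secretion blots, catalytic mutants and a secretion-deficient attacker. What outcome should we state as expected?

Review. All of these controls vary or examine the attacker, while every measurement of toxicity uses one recipient background. Controls that share a detector also share whatever it cannot detect, so they can agree perfectly on an incomplete answer.

Your detector is Aeromonas without its immunity genes. If it is indifferent to the hydrolase, the blot will show secretion, the intact and catalytically dead truncations will look equally harmless, and one immunity gene will seem to have no job. You would report one pair where there are two. Such resistance occurs with one Aeromonas effector, and something similar is reported in Vibrio. The Aeromonas mechanism is unexplained, and I can't predict whether your effector shares it.

The aim should acknowledge that a functional domain can be delivered to immunity-deficient kin without killing them, and should repeat the mapping in a second species. Propose E. coli, subject to each domain being toxic when expressed there, with a periplasmic signal peptide on the hydrolase. Budget for an attacker lacking all its native antibacterial effectors, which would otherwise obscure the result. It must still secrete Hcp, so use catalytic inactivation if deletion impairs secretion. Test your constructs against both species carrying no immunity gene, each singly, and both. Then state that you expect two pairs in prey susceptible to both domains, of which kin may reveal only one.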